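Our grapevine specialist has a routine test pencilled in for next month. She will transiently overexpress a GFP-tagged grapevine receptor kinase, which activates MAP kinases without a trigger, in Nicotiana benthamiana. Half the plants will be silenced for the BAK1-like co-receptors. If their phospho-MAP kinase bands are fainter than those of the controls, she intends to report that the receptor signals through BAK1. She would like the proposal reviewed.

That report could mistake missing receptor for blocked signalling. In N. benthamiana, this silencing lowers both the amount of overexpressed Arabidopsis SOBIR1, another receptor kinase, and the MAP kinase activation it causes. Should the grapevine protein also dwindle, her bands could fade for that reason alone.

She should co-express an unrelated GFP-tagged membrane protein of another size, immunoprecipitate from equal total protein at about 40 hours, and blot both. An undiminished receptor permits her usual reading. If it alone falls, the loss is selective, while a fall in both suggests poor expression generally.

After either drop, the first thing to try is unsilenced plants co-expressing interfering Arabidopsis BAK1 D416N or C408Y, against wild-type BAK1 and a neutral construct. She should recheck abundance, compare MAP kinase activation, and measure phosphorylation per unit of immunoprecipitated receptor as Pro-Q Diamond signal divided by Sypro Ruby signal.

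"Are those variants certain to work on mine?" she asks.

No. They dampen Arabidopsis SOBIR1 signalling, and her receptor may differ. She will add the blot now and try the variants if the receptor falls.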